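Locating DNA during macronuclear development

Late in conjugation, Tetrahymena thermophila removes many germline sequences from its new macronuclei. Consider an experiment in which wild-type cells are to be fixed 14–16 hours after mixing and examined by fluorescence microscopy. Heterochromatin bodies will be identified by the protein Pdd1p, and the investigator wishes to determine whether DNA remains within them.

The customary DAPI counterstain is misleading for this purpose, since the bodies stain poorly with it even when they contain DNA. An anti-DNA antibody stains them intensely. Apply it together with the Pdd1p label, preferably near 14 hours, and verify that its signal is lost both after DNase treatment and on omitting the antibody. FISH for the eliminated element Tlr1 provides corroboration. Express the findings as relative staining, because neither label has been shown to measure DNA concentration in these structures. Always examine a dim body with the antibody before judging its contents.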